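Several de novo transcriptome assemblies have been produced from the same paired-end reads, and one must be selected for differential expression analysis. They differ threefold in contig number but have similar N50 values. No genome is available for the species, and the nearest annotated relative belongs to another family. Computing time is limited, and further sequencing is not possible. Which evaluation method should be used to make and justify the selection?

Use the TransRate assembly score, with BUSCO as a completeness check. TransRate needs only the contigs and paired reads, and it measures how well those reads support each assembly, penalising chimeras, fragmentation and redundancy. N50 says nothing about correctness, and comparison with a relative in another family confounds assembly quality with divergence.

Score every assembly with the same trimmed reads, software version and minimum contig length. If time is tight, use one random subset of 10 to 20 million pairs drawn across all samples. Subsampling penalises weakly expressed contigs, so rescore the best two with all the reads.

Run BUSCO in transcriptome mode with the closest suitable lineage, and choose the highest scoring assembly whose completeness is within a few points of the best. Count single and duplicated BUSCOs together, since isoforms inflate duplication. Reporting the TransRate score, proportion of good mappings and BUSCO results for every candidate will justify the choice.

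RSEM-EVAL is a good alternative if TransRate won't run or the leaders are close, although it costs another round of alignment. In a near tie, take the less redundant assembly.

For differential expression, quantify with Salmon and group contigs into genes using Corset or the assembler's gene map with tximport. Much of the threefold difference may disappear after grouping and removing genes with low counts.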